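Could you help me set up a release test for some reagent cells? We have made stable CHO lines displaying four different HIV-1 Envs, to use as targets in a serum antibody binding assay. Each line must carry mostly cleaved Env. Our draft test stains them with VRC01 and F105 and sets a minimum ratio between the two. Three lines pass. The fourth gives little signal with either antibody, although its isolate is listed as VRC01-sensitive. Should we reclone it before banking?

First measure that line's expression with 2G12 and PGT121, which bind outside the CD4 binding site and are largely indifferent to cleavage. Use both, since either epitope can be missing. The glycan at position 197 can keep VRC01 and F105 near background on abundant, cleaved Env, even when VRC01 neutralizes the isolate. Recloning would not fix that.

Then rebuild the test as follows.

1. Titrate cleavage-dependent PGT151 and non-neutralizing F105, b6 and 39F.
2. Subtract parental CHO fluorescence from every reading, and divide each antibody's signal by the expression marker's signal.
3. Set limits from known cleaved and uncleaved controls normalized to that same marker.
4. Accept strong PGT151 with weak non-neutralizing binding, regardless of VRC01. Reject strong non-neutralizing binding. Hold expressing lines that bind neither as unresolved.
5. Before banking, immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes it. Look for gp120 with little gp160 beside an uncleaned-for-expression, uncleaved control.

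This behavior is documented in very few Envs, so let your blots validate the limits.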